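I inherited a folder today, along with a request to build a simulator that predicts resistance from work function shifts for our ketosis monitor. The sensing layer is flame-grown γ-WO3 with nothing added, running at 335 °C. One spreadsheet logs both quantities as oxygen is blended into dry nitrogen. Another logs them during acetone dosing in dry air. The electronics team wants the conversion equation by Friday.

Which sheet should set my coefficient? Oxygen is tempting, but on this material its resistance versus work function curve can turn back on itself. Dipoles from molecular oxygen might explain that, although little is established. I'll check whether both quantities grow reversibly with oxygen and whether ln R tracks φ linearly. If either check fails, that sheet stays unfitted.

Acetone at steady oxygen could still follow R = R_air·exp[Δφ/(mkT)], with kT about 52 meV. I'll fit m there, inspect the residuals, and supply the equation for those conditions only.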